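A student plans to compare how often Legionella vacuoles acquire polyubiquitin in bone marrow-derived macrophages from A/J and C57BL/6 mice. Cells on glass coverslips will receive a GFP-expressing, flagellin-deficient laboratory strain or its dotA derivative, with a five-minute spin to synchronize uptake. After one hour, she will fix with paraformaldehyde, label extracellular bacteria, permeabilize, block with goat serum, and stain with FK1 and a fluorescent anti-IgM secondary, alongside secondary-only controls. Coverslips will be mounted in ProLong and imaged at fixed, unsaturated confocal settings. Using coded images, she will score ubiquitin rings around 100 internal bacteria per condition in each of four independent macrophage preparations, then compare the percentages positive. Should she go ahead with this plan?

The obvious worry with these two mouse strains is that we could end up comparing different surviving cell populations. C57BL/6 macrophages detect Legionella flagellin through NAIP5 and can die rapidly, whereas A/J macrophages respond weakly. Selective loss of infected cells would bias the score even with perfect staining. Here the bacteria lack flagellin, which largely removes that trigger, and one hour is too early for replication to distort the counts.

Uptake could also differ between the strains. However, the spin aligns the start of infection, outside bacteria are labelled before permeabilization, and the denominator is internal bacteria. Different uptake would therefore mainly change how many fields she must search. The dotA derivative tells us how much ring formation occurs without type IV secretion in each host.

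Then we come to detection, where a clean secondary-only control could hide a mismatched reagent. FK1 is a mouse IgM that recognizes polyubiquitinated conjugates, so the anti-IgM secondary is appropriate. Macrophage Fc receptors could add background, but goat serum and the secondary-only controls address that, while nonspecific FK1 binding to bacteria should appear with dotA too. IgM is bulky and may miss some epitopes, but we have little reason to expect access to differ between identically permeabilized macrophages.

Could the imaging hide rings or bacteria? GFP generally survives paraformaldehyde and ProLong well enough for this purpose. A curing mountant can flatten cells somewhat, which matters more for measuring volumes than for calling a ring present or absent. Fixed, unsaturated settings keep that call comparable between strains.

I see little risk of a misleading comparison from these steps, and I am fairly confident she should go ahead as planned. Her percentages will describe how often vacuoles carry detectable polyubiquitin one hour after infection.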